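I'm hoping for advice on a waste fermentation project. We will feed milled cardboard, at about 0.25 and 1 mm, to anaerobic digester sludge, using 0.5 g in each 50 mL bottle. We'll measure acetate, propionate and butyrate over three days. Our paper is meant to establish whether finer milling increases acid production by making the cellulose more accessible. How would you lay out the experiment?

Include particles that supply no food, because milling changes the solids in the bottle as well as access to cellulose. In human stool cultures, glass beads modestly increase these acids over 24 hours in minimal medium with 5% glucose, and fine beads do so more. Labs differ on that, and it may not extend to sludge, so treat it as something to check.

1. Beside the cardboard bottles, run washed, autoclaved beads of both sizes, each at 0.5 g and 12.5 g, plus bead-free bottles. Use the same sludge throughout.
2. Give these controls equal glucose. Try 5% in minimal medium, and your own medium with a dose that roughly matches the cardboard's acid yield.
3. Measure acids and pH at 24 hours and at your endpoint, comparing within sludge batches.

Flat results with tight replicates mean glass matters little there. A rise only at 12.5 g leaves things open, given how little surface glass can offer. If fine beads beat coarse at matched mass, report both effects without subtracting, and don't credit accessibility alone.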